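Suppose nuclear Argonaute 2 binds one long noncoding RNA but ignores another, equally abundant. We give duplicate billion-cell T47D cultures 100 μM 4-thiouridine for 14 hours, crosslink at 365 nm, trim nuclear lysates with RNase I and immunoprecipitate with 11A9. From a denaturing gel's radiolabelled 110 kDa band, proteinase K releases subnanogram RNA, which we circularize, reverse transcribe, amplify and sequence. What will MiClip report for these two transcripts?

I start with what marks a binding site. Crosslinked 4-thiouridine produces T-to-C changes after reverse transcription, and MiClip looks for read clusters supported by those changes. Abundance alone doesn't supply that signature.

Could the antibody bring down another protein bound to the ignored transcript? 11A9 can cross-react, but a contaminant would have to crosslink to that RNA, survive washing and migrate near 110 kDa. The denaturing gel removes most free RNA and differently sized proteins, so I expect little such background.

I also wonder whether so little RNA will make a representative library. Even 0.1 ng of 30-nucleotide fragments is roughly six billion molecules, and intramolecular circularization works well at low concentration. RNase I leaves ends that need converting to a 5′ phosphate and 3′ hydroxyl, but the usual dephosphorylation and kinase steps accompanying radiolabelling provide these. Losses would mainly threaten a very rare or weakly occupied transcript.

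I therefore expect MiClip to report one or more high-confidence clusters with T-to-C-supported binding sites on the bound RNA. The equally abundant, ignored RNA should give at most scattered reads and no convincing sites.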